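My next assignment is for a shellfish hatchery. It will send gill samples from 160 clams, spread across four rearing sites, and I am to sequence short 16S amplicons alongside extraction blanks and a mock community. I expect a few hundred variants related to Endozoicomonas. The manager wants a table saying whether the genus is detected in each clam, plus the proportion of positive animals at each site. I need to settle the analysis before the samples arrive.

Hundreds of Endozoicomonas variants from marine animals make me think about trees, so I should check whether I need any. The trouble with this genus comes when a conclusion rests on its internal branching. With hundreds of near-full-length sequences, likelihood, parsimony and Bayesian trees disagree on about two-thirds of their splits in each pairing. If I were asked for a clam-specific lineage, I would want long sequences, one copy type as a precaution, and a clade that appeared in all three trees.

But the manager's table stops at the genus. Rearranging branches within Endozoicomonas cannot turn a positive clam into a negative one. Divergent copies within a genome don't matter here either, since any copy recognized as Endozoicomonas counts toward detection. Discarding some types would only throw away useful reads.

So I can follow the routine workflow.

1. I will trim primers, filter by quality, denoise, merge read pairs and remove chimeras.

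2. I will classify the variants to genus with a naive Bayesian classifier and a current reference database, using an 80% confidence threshold.

3. I will check that the mock community gives the expected genera, and examine the blanks for contamination or reads carried over between samples.

4. I will apply the laboratory's usual rules for adequate sequencing depth and detection, fixed before I compare sites. Failed samples will be repeated or listed as untested.

5. I will sum all Endozoicomonas reads within each clam and score the genus as detected or not detected.

6. For each site, I will divide the positive clams by the number successfully tested and give a binomial confidence interval.

The report will describe detection of the genus, without treating the number of variants as a number of strains. Ordinary genus-level classification answers the question, and I will use it without building a tree.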